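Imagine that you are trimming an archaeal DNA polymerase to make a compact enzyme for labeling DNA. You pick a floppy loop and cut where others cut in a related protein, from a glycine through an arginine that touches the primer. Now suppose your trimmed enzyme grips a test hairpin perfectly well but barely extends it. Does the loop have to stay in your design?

You can't tell yet, because your cut removed a primer contact too. Good binding won't separate contact from loop, and neither will another substrate. In a fish Pol θ, restoring one boundary arginine rescues hairpin extension with the body of loop 2 still missing. Your archaeal enzyme might differ, so test it. Make one construct that restores only the arginine and another that deletes only the interior. Titrate both beside your first mutant and wild type on your labeling substrate. If they work normally, keep the arginine and drop the loop body.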